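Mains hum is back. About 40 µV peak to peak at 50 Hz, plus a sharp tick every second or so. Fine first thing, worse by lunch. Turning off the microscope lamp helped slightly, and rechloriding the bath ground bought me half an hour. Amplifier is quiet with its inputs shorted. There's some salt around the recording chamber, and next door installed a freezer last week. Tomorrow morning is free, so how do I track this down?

My best bet is a saline leak or salt creep making a second path to ground. That would worsen as perfusion runs, and the tick could be the drip or suction making and breaking contact. A failing bath reference comes next, given the brief benefit of rechloriding. The lamp is probably a minor contributor, and the freezer is least likely, since its noise should follow compressor cycles.

Start tomorrow by recording a baseline with a model cell, because shorted inputs hide pickup. Before cleaning, fill the chamber, disconnect the headstage and bath ground, and measure resistance from bath to stage. It should read open circuit, so any steady reading reveals a stray path. Then wash the chamber, its underside and the holder with distilled water, dry thoroughly, and renew any leaking seal. Tissue tucked underneath will show fresh seepage.

Reconnect, start perfusion, and stop inflow and suction in turn. If the tick disappears or follows the flow rate, adjust the outlet for smooth suction, put drip chambers in the lines with the inlet one inside the cage, and keep the waste bottle insulated. If it continues with the flow stopped, switch off the heater controller and remove phones.

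If hum remains, fit a fresh Ag/AgCl pellet, keeping its wire junction dry. Next, unplug devices at the wall one at a time, starting with the lamp, since switched-off equipment can still radiate. Note the amplitude each time, and make sure the cage, microscope and manipulators each have one lead to a common ground point. Pursue the freezer only if the noise tracks its compressor, in which case move the whole rig to another circuit. Leave protective earths connected.

Keep perfusion running through lunch before declaring victory, as the rig is always quiet early. If the hum returns, dry around the chamber without changing anything else, and an immediate improvement points to the leak. A line noise eliminator can handle any residue, though it won't remove the tick.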